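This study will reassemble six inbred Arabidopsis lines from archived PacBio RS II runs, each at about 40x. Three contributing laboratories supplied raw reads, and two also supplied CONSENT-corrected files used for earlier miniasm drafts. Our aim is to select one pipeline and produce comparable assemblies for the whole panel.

Every Canu run will begin with raw reads and include Canu's correction. Reusing CONSENT files instead risks an NGA50 over tenfold lower and the loss of roughly a third of the sequence, however good the earlier drafts were. Because correction can also fragment miniasm output, we will compare correcting first with assembling raw reads and polishing afterward. Existing evidence is sparse, and small or simulated benchmarks can misrank pipelines, so selection will rest on each line's real NGA50, base accuracy and assembled length relative to genome size.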